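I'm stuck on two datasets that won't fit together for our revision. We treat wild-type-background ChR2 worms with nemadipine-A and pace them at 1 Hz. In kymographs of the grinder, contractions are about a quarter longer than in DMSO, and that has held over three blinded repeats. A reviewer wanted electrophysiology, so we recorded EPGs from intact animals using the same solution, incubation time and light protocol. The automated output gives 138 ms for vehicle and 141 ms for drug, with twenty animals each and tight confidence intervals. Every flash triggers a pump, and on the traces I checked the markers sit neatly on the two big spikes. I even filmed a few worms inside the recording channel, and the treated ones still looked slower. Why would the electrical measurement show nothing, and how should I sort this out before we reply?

Most likely the automated measurement stops before the part of the pump that the drug lengthens. The two big EPG spikes mark the onset of excitation (E) and repolarisation of the corpus (R1). The grinder sits in the terminal bulb, whose repolarisation gives a smaller, later spike (R2, also called r) that software often misses. Nemadipine-A can lengthen E to R2 in paced wild-type worms while barely changing E to R1, though this may not hold in every lab, so check it in your own traces. Your filming in the channel also argues against the drug washing out.

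I'd consider these explanations in order:

- The terminal bulb stays depolarised longer. Reanalyse your existing traces blind, marking R2 by hand on minimally filtered data. Look for a small, recurring deflection with the same polarity as R1, searching right up to the next pump. If it's unclear, record it as missing and never substitute R1. Averaging pumps aligned on R1 within each worm can help locate it, but variable timing smears R2. If this is the cause, R2 should lag by a few tens of milliseconds more with drug.
- The movement is slower while electrical timing is unchanged. Split the kymographs into contraction, hold and relaxation phases. Movement onset to maximal grinder displacement is the interval to compare with E to R2. Slower movement with an unchanged E to R2 interval would point to calcium handling or mechanics.
- The light is setting the interval. If your flashes last about 140 ms, the spikes could be locked to light on and off, or be photoelectric artefacts. Try shorter flashes, and worms raised without retinal to reveal any artefact.

Start with the reanalysis, as it needs no new animals. Then record video and EPG simultaneously in about ten worms per group, using the flash to synchronise them and at least 100 frames per second. Stay at 1 Hz, since fast pacing can shrink the difference. Measuring the corpus and grinder separately will show where the extra time falls within the same pump. If R2 is too small to resolve, try cut heads, which usually give cleaner signals, or voltage imaging of the terminal bulb.

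In the reply, report both E to R1 and E to R2 per animal, with confidence intervals for the differences, and explain which region each method measures. Give the fraction with a scorable R2 in each group, because unequal visibility can bias the comparison. Claim a longer terminal bulb action potential only if the new measurements support it. Otherwise, describe the effect as prolonged grinder contraction, which your blinded repeats already support.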